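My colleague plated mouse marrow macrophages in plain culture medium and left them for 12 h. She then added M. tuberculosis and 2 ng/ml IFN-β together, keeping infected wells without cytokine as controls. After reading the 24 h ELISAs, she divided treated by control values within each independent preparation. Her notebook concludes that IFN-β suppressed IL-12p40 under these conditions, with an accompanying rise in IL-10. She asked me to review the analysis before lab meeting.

A hurried review might count those 12 h as pretreatment and wrongly predict more IL-12p40. That enhancement can occur, despite increased IL-10, when cells spend 8–12 h with IFN-β before meeting the bacteria. Her cells spent the interval in plain medium and received both stimuli together, which is the condition in which suppression is expected. Her matched ratios are the right analysis, and her conclusion stands. She should plot the ratio from each preparation, state the dose and time of addition, and present the result as written.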